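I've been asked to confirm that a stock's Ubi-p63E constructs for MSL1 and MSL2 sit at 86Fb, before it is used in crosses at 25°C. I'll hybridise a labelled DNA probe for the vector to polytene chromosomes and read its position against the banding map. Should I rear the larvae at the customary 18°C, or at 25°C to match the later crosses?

I'd be carrying a result from one temperature over to another. That is risky when the answer depends on protein abundance, which can vary with rearing even in a single genotype. These constructs do give more MSL1 and MSL2 at 18°C than at 25°C, an unexplained reversal of what GAL4/UAS does. If I were staining for the proteins, cool larvae could overstate the binding in the warm crosses.

But my probe detects the inserted DNA. Extra protein may well be present, and it can't move the insertion to another band. Matching the crosses would gain nothing, and would cost me some chromosome quality.

I'll rear uncrowded larvae at 18°C as usual, make the spreads and look for the signal at 86F.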